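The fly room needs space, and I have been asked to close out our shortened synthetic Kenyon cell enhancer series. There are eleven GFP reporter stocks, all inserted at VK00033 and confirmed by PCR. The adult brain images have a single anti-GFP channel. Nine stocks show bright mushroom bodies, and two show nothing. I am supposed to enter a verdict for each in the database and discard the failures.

I cannot tell from these images whether the two blank stocks have normal Kenyon cells. If those neurons are gone or altered, I could be discarding a working enhancer and an important phenotype. The PCR and nine bright stocks at the same site cannot rule that out, so both stocks stay for now.

I will dissect about ten brains from each, plus a bright stock of equal age, and label them with rabbit anti-GFP and mouse anti-Dachshund in separate channels. Since Dachshund marks other neurons too, I will locate the clusters beside the calyces and scan their full depth.

Normal clusters without GFP earn the entry "no detectable adult activity." If Dachshund is also missing there, the entry is "inconclusive, possible Kenyon cell loss," and I will request a second marker and a fresh transformant before suggesting a cause. If Dachshund is missing throughout the brain, I will redo the stain.

Every entry gets a brain count, and the series' success rate stays out of eleven.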